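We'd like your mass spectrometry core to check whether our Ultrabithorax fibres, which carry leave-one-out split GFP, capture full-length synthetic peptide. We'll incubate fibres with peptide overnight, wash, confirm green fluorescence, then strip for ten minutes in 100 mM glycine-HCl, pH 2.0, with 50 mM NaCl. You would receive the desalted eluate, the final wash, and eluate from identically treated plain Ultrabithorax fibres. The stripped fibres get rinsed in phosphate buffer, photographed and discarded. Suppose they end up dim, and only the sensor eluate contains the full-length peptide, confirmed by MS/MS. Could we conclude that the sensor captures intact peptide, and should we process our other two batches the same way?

Your sensor fibres and plain fibres share the Ultrabithorax scaffold and go through the same incubation, washes and acid strip. Peptide that merely stuck to the scaffold, lodged between fibres or clung to the tube should therefore turn up in both eluates, and in your scenario it does not. Free peptide left from the incubation should show in the final wash, which is also negative.

The sensor does bring an extra protein domain, so could that supply the signal itself? Ten minutes at pH 2 might release a little fibre protein, but a leave-one-out construct lacks the very strand that the peptide supplies. Its fragments should not match the full-length synthetic sequence by both precursor mass and MS/MS. An incomplete GFP barrel could also offer some nonspecific sticking surface that plain fibres lack. However, the green fluorescence after washing is independent evidence of complementation, and your claim is only that the sensor captures intact peptide, which does not require every recovered molecule to have sat in the intended site.

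The dimming is the least informative observation. Acid quenches and can unfold GFP, and a phosphate rinse may not restore it, so dim fibres could reflect peptide loss, damage or both. That would matter if you were using the photograph to measure release or planning to reload the fibres. You are identifying the released material directly and discarding them, so nothing depends on telling those apart.

Nor is the strip likely to mislead you about integrity. Brief exposure to glycine-HCl is mild for peptide bonds, and any cleavage would destroy full-length peptide rather than create it. Desalting losses would likewise weaken a real signal. The result would not tell you what fraction of the bound peptide is intact, but you are not asking that.

On those results, you can conclude that the sensor fibres capture full-length peptide. Process the other two batches the same way and send us the same three samples from each.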